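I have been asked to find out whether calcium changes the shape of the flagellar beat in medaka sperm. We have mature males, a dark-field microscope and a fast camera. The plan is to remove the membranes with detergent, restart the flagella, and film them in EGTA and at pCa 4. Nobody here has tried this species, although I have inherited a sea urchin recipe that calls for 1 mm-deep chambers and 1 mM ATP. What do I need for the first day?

I should choose my ATP concentration by titrating it at pCa 4, starting near 50 µM. In demembranated zebrafish sperm, extra ATP quickens the beat while fewer cells start, and in high calcium 150–200 µM can stop them altogether. Some still move in EGTA, so a working control would not vindicate my inherited recipe. The evidence is narrow, and medaka may tolerate millimolar ATP as many species do. I need to check.

I will set up 50, 100, 150 and 200 µM ATP, plus the inherited 1 mM, each with either 0.1 mM EGTA or 0.1 mM CaCl₂. Every tube gets 50 µM ADP to make frequencies less variable. My score sheet needs separate columns for fraction beating and frequency, or a few fast cells will fool me.

Whichever level gives the most steady beaters in calcium becomes the level for both conditions, even if it looks sluggish. Then I can trace five or more frames across a cycle, fit tangent angle against arc length, and report the absolute slope as asymmetry, alongside the fraction beating.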